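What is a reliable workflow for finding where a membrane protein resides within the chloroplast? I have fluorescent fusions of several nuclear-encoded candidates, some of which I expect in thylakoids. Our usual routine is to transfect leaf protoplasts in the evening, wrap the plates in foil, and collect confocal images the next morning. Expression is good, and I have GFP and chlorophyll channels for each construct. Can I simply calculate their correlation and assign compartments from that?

First repeat the incubation with an illuminated plate. Under foil, chloroplasts keep importing protein, but onward transport to thylakoids can stall. A true thylakoid protein may then look convincingly stromal. Insertion probably needs the stronger proton motive force generated in light, although that explanation is unproven.

1. Raise the plants on a reversed schedule of 12 hours light and 12 hours dark. Overnight illumination then matches their daytime, which gives more healthy protoplasts.
2. Include an inner envelope marker with each fusion, since poor chlorophyll overlap cannot separate envelope from stroma. Also prepare cells expressing a soluble stromal marker.
3. After transfection and washing, split every sample into two plates of W5 solution. **Incubate one in light and one in darkness, both for 12 hours at 22 °C.** No best intensity is known, so begin with the growth light.
4. Image roughly 16 cells per condition, spectrally unmixing GFP from chlorophyll if you can.
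5. Calculate Pearson correlations against both references. As rough guides, stroma gives about zero with chlorophyll and thylakoids about 0.7. Envelope proteins correlate weakly with chlorophyll and strongly with the envelope marker.
6. Compare the plates. When the fusion shifts onto chlorophyll in light and the stromal marker does not, assign its destination from the lit cells. When nothing differs, use either condition.

Cells that have already spent the night wrapped can be given five hours of light before imaging, though this rescue is less well documented. Add cycloheximide as illumination begins to test whether existing protein relocates.

Darkness remains useful for truncations and domain swaps, because it simplifies the outcome to envelope retention or stromal release. Retest released constructs in light to learn whether they can also reach thylakoids.

The light requirement is established for only one overexpressed protein and its truncations, so run the pair for each candidate. Overlap demonstrates association, while insertion needs biochemical evidence.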